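What if the zero on your scale is not really zero? In tests of RNA splicing, candidate sequences are judged against a supposedly neutral insert. That insert can hide a motif that suppresses a splice site, making true suppressors appear ineffective. In general, a reference with its own activity shifts every result measured from it.

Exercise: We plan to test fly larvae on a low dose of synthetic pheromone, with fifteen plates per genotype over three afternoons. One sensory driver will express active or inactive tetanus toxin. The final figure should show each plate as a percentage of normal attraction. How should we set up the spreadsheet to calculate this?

Solution: A percentage needs a denominator, and the only candidate comes from manipulated animals. If that manipulation suppresses the response, dividing by it conceals the loss. Inactive toxin is our neutral insert. Setting its score to 100% could disguise impaired larvae as normal and inflate any attraction remaining after silencing.

The spreadsheet therefore needs another genotype. Inactive toxin can itself produce attraction intermediate between non-expressing and silenced larvae, although the cause is unproven. Whereas splicing calls for several unrelated inserts, here we can leave out expression altogether. Add fifteen plates of matched larvae carrying UAS-TNT and the driver's empty landing site, spread across the same afternoons. Set their mean to 100%, and plot both toxin groups against it. Without those plates, report raw scores and state that normal attraction is unmeasured and may be higher.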